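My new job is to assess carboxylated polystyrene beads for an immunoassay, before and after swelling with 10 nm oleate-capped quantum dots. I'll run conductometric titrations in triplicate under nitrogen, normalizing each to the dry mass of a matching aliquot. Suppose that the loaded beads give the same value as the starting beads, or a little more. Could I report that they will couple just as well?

Bead loss during washing is the obvious concern, but normalizing to dry mass takes care of it. What bothers me is reading a signal common to a whole chemical class as the amount of one useful member. The other members respond as well, and a reference sample that lacks them can't reveal their share. I remember that infrared estimates of polymer grafted to cellulose run high because loose polymer particles, trapped in the product, absorb in the same band.

My equivalent of those particles would be acid groups that protons find and amines can't. Oleate apparently supplies some. Worse, the dots end up at the surface despite being hydrophobic, and probably bind the very carboxyls I need. Swollen beads can titrate higher and still retain only about a third of their capacity. I could be approving a badly weakened batch, with three agreeing replicates behind me.

I could therefore report total acid and nothing more. A claim about coupling needs a reporter bound to the loaded beads and then released. I'll activate 5 mg portions of both bead types with EDC/sulfo-NHS, add saturating N-APPA overnight at pH 8, wash, and cleave for 45 minutes in 4 mM TCEP. Reading the supernatants at 343 nm avoids the beads' scattering and absorbance. I'll include no-EDC and solvent-only swelling controls, and report the loaded beads' own capacity.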